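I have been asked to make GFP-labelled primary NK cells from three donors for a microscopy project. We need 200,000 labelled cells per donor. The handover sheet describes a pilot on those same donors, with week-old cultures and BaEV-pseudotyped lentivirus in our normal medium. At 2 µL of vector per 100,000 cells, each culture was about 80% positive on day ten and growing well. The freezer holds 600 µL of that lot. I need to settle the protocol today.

A hasty plan would treat these as poorly transducing cells just because they are NK cells, and spend weeks fixing a step that already works.

When does that step need help? If BaEV vector is scarce and only a small fraction of cells take it up, ordinary medium is too thin to get the best from it. Bringing the mixture to about 3 cP with methylcellulose for 24 hours can then raise transduction severalfold. But these donors already reach about 80% on a small dose, so delivery is not limiting. That reading came from day ten, late enough that carried-over GFP should not be inflating it.

I will repeat the existing protocol in normal medium. Four wells of 100,000 cells per donor should give about 320,000 labelled cells before any growth or handling losses. Twelve wells need 24 µL of vector, which we can easily spare. I will keep the same plates and timing, include untransduced cells for gating, and count viable GFP-positive cells on day ten before handing them over.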